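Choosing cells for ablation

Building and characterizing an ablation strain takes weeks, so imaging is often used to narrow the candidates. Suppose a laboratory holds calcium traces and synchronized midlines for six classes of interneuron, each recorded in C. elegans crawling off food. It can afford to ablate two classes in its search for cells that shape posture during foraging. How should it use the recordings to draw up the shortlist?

A shortlist inherits the blind spots of the measure used to rank it. Ranking by summed absolute body angles favors cells associated with overall curvature. Yet posture contains both rhythmic undulation and turning, and a gain in either tends to accompany a loss in the other. A cell active at the transition from steering to straight travel could come last, despite being an excellent candidate. Rankings based on signed angles or phase can also overlook it when the change lacks a fixed side or phase.

Each cell should therefore receive separate scores for undulation and turning. Represent every frame by about 24 signed inter-segment angles, θ. Principal component analysis of pooled wild-type travel and turns supplies a common set of eigenworms for all six lines. The first two define

u = (θ·e₁)e₁ + (θ·e₂)e₂ and r = θ − u.

Undulation amplitude is U = Σ|uᵢ|, and turning amplitude is T = Σ|rᵢ|. Total bending, Σ|θᵢ|, is calculated separately because the amplitudes are not additive.

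The decomposition is credible when four eigenworms account for roughly 85% or more of the variance, u forms travelling waves whose frequency scales with speed, and T increases with track curvature. Large residuals need visual inspection for tracking faults. Swimming or severely altered gaits require renewed validation.

For each cell, average the three measures around calcium peaks during forward runs. Reversals and pauses are examined elsewhere, since their signals could swamp the ranking. Score the change from a preceding baseline, initially using windows of one to two seconds and adapting them to that cell's transients. Never prefilter by whole-recording correlation, which can be tiny despite a reliable response at peaks.

Prefer cells whose change in either mode repeats across animals and exceeds both time-shifted and calcium-insensitive fluorophore controls. Count opposing changes once, since the modes are coupled. Cells flat in both can move down the list.

These controls matter because the neural precedent is a single neuron in food-deprived worms on agarose. A shortlisted cell may also merely sense posture, so its causal role remains for the ablation to test.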